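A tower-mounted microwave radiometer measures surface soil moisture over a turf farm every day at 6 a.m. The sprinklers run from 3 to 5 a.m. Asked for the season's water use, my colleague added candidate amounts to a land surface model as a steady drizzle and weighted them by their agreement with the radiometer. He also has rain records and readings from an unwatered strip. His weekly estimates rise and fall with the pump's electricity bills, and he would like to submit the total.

The total could be about 50% too high. In a model, a morning pulse can leave soil wetter on average than an equal drizzle, probably because less evaporates. His fit would make up that difference with extra water, and just 0.01 cm³/cm³ can move the answer by 20% or more. Tracking the bills is no protection, since an inflated series can correlate excellently. I would redo the work as follows.

1. Simulate equal totals as drizzle and as 3–5 a.m. pulses, and compare mean moisture at 6 a.m. Vary the total to get S = Δmoisture/Δirrigation. His likely excess is (pulsed moisture − drizzle moisture)/S.
2. Make every candidate run irrigate from 3 to 5 a.m. on the actual watering days. This is the essential repair. If the days are uncertain, repeat for plausible schedules and report the spread.
3. Check for a model–radiometer offset on the unwatered strip. Do not rescale the turf readings to an unirrigated model's climatology, because that removes the signal.
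4. Draw about 100 amounts per window. A range reaching much further above the likely truth than below it converts noise into upward bias, particularly in rainy periods.
5. Begin with windows of 16–24 days, since starting moisture tends to dominate below about 10 days.
6. Weight each run by exp(−Σ(observed − simulated)²/(2σ²)), summing over the window, with σ the standard deviation of observation error. Normalize the weights, take the weighted mean water input, and subtract measured rain. Resample the states for the next window.
7. Generate synthetic readings from known irrigation and retrieve it under both correct and incorrect schedules. Use these runs to choose the window length, always examining seasonal bias.

These rough sizes rest on narrow evidence, the evaporation explanation is unconfirmed, and other labs report mixed results. Steps 1 and 7 will show whether the effect holds for this turf and model.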